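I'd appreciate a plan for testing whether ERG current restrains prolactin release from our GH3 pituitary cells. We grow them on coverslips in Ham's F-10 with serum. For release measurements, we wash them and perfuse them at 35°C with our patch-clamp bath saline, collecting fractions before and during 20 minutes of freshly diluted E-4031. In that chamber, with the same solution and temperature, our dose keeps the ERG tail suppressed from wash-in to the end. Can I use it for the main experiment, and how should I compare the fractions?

A measurement of block holds for the solution and exposure time in which it was made. This matters when a dose established in saline goes into culture medium, because activity can fall sharply within minutes, with or without serum. In that case, you would record block from incubated medium before selecting doses. Your F-10 is washed away before the drug arrives, and your recordings cover the very conditions in which you collect prolactin. Go ahead with your present dose.

1. Randomly assign coverslips from each culture to E-4031 or vehicle.
2. Collect a stable baseline, switch solutions, and keep the flow constant. Allow for tubing delay and drug wash-in when choosing the fractions to compare.
3. Divide each coverslip's release rate during treatment by its own baseline rate.
4. Compare those ratios between drug and vehicle across independent cultures, and give a confidence interval.

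Increased release would suggest that the current restrains secretion, which a second ERG blocker could corroborate. A precisely estimated absence of change would be real evidence against that role over these 20 minutes.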